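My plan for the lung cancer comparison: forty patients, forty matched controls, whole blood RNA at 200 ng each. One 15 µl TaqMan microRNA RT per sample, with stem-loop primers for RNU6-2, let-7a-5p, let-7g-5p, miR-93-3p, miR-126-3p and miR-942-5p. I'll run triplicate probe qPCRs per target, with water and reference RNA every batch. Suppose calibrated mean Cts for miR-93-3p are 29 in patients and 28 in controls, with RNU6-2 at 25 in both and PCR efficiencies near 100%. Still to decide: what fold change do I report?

I'm measuring probe cleavage from amplified cDNA, so I first wonder whether six primers sharing one RT could distort how much cDNA forms. Stem-loop primers recognise particular 3′ ends and are routinely pooled in much larger numbers, and 200 ng of RNA is unlikely to exhaust the reaction. Any constant change in yield cancels between groups. To create this result, interference would have to differ twofold between patients and controls, and I see no reason it would.

Could something else supply the signal? The two let-7 sequences might cross-react slightly, but neither resembles miR-93-3p, and a misprimed product would still need to match its PCR primers and probe. Without the target I'd expect no amplification or very late Cts. Background at a Ct of 35 would contribute only about 2% of the signal at 29, far too little to explain a cycle.

That leaves the arithmetic. ΔCt is 4 in patients and 3 in controls, so ΔΔCt is 1 and relative expression is 2^−1. I'd report a fold change of 0.5, meaning that whole blood miR-93-3p normalised to RNU6-2 is twofold lower in patients, with a confidence interval calculated from the individual ΔCts.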